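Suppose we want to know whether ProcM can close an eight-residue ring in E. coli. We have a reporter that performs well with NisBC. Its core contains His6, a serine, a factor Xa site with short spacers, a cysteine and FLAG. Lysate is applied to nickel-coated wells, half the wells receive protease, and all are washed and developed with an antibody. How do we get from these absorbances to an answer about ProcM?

Most people would first fit a ProcA leader to the existing core and switch enzymes. To see why that can mislead, consider where the signal comes from.

Digestion releases the detection tag from a linear peptide, whereas a thioether spanning the cut holds it in the well. If a fraction f is cyclized and a fraction b of linear molecules escapes cleavage, the surviving fraction is f + (1 − f)b. We therefore capture by one tag, detect the other, and calculate:

Percent resistance = 100 × digested signal / mock-digested signal.

Crucially, f describes the enzyme acting on the entire peptide, tags included. Highly charged FLAG can suit NisBC yet leave f near zero with ProcM, regardless of the correct leader or ProcM's promiscuity. A rejected tag and an impossible ring then give identical readings. The procedure follows from this ambiguity.

1. At every change of synthetase, inspect everything after the leader for dense charge near the ring. For ProcM, use His6 with the more neutral HA, running the FLAG version alongside.
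2. Because resistance has a background, measure it without synthetase and with each ring-forming residue changed to alanine.
3. Because dehydrated serine can cyclize spontaneously, also substitute threonine, which is less prone to this. Reduced but persistent resistance supports enzymatic closure.
4. If resistance equals background, exchange charged tags before altering the ring. Failing that, test a natural substrate and look for 18 Da lost per dehydration. Cyclization changes no mass, so confirm rings by fragmentation.
5. Because f also depends on access to the enzyme, repeat the assay in the final fusion. For phage, link the precursor to the C-terminus of pIII, which remains cytoplasmic before assembly. Sec-exported N-terminal fusions can fail, probably because export outruns modification or excludes rings.

The HA preference comes from a single reporter design. Charge is unproven as the cause, and neither a threshold nor the blocked reaction is known. Compare tags directly for other enzymes or spacings.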